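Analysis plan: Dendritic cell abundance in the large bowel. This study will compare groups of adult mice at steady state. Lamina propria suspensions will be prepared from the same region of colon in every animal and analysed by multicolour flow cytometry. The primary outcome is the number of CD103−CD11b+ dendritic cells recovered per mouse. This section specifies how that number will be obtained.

We will subdivide the CD64−CD24+CD103−CD11b+ gate by CD14 and CD26. About 30% of it is expected to be CD14+, mixing CD26+ dendritic cells with CD26− macrophages. CD64 exclusion alone would retain those macrophages, while CD14 exclusion would sacrifice real dendritic cells.

For each animal, the outcome will equal the parent count multiplied by the combined CD14−CD26+ and CD14+CD26+ fraction. No fixed percentage will be subtracted. CD14+CD26− cells will be tabulated separately.

Because this scheme derives from a single laboratory, we will verify that sorted macrophages ingest zymosan more readily than either dendritic subset.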